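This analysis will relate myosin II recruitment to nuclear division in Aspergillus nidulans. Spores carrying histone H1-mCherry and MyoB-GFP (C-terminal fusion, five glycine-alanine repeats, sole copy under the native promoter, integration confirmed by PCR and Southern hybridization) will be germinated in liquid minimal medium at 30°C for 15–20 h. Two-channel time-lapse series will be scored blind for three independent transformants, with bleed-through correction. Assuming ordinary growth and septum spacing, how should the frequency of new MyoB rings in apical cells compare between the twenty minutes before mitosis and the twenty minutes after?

MyoB is the myosin II of the contractile ring that guides septum formation. In an apical cell, the nuclei divide in a nearly synchronous wave, and signalling through the septation initiation network then promotes ring assembly at selected sites between them. Histone H1-mCherry will time that wave through chromatin condensation and separation, while MyoB-GFP will show myosin gathering at the cortex, forming a ring and constricting.

A C-terminal tag could in principle disturb the tail through which myosin II assembles into filaments. However, the fusion is the only source of MyoB, so no untagged protein can cover for it. A substantial loss of function would give missing or defective septa and poor growth. Ordinary growth and septum spacing therefore indicate that the fusion is doing the job under study, and its rings can be read as normal recruitment.

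Each series will be aligned on the mitotic wave, and each ring counted once, at first appearance, within the compartment that was apical when mitosis began. Rings persisting from an earlier cycle will not count as new. Counts will be paired within each cell for the two windows and summarized separately for the three transformants. Very young germlings will be listed separately, because the first septum usually waits until there are about eight nuclei.

New rings should be much more frequent in the twenty minutes after mitosis than in the twenty minutes before. The cycle lasts roughly one and a half to two hours, so the earlier window falls in late interphase, well after the previous round of ring assembly, and should contain few or none. The later window should catch a burst of one or a few rings per cell, although some may appear after it closes. This pattern in all three transformants will indicate that myosin II recruitment to septation sites is coupled to, and follows, nuclear division.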